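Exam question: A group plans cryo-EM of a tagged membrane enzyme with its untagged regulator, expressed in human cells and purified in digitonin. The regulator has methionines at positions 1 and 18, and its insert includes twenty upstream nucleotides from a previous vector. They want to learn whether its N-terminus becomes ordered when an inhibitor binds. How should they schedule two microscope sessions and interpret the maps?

Model answer: The analysis may rest on not seeing part of a protein whose presence has never been established. Carried-over sequence before a gene can remove that part from most molecules, probably by moving the start of translation. Averaged images cannot distinguish something absent from something mobile.

The twenty nucleotides could yield a regulator beginning at residue 18, which the tagged enzyme might still bring through purification. Both maps could then be sharp and lack terminal density, inviting the false conclusion that the terminus stays flexible with inhibitor present.

A good structure does not exclude truncation caused by a cloning remnant, so validation belongs before either session. The group should remove the inherited nucleotides, retain the native second residue, and construct a deliberate deletion starting at methionine 18. On a gel resolving about 1.9 kDa, their regulator should form one band above the deletion. They should also compare specific activity and inhibitor response for both complexes and the enzyme alone, investigating the construct if all three match. Only then should they collect data with and without inhibitor, describing missing density as disorder only once the residues are shown to be present.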